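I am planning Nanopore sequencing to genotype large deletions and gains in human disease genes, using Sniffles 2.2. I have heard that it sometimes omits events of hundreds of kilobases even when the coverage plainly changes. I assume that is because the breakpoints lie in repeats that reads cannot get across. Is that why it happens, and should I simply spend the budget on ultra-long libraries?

Two failures are involved. At PRKN, a large deletion can be present in the reads and still be discarded by the caller's coverage filter, while a smaller one on the other allele is reported. That makes a compound heterozygote resemble a carrier. The filter is definitely responsible, though I could not tell you why it rejects one deletion and passes another.

At SNCA, large gains go uncalled despite relaxed settings and NGMLR realignment. Your repeats are a possibility there, but I would lean towards a shortcoming in the caller, so longer reads might buy you nothing.

Your genes need not follow the same pattern, so try a known positive first. Then run each alignment with the defaults and with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, which brings back the filtered deletion. Verify added calls with junction reads and depth. Before reporting, plot depth over each gene and its flanks, and follow up every clear shift that lacks a call with the same boundaries. Keep your ordinary libraries and spend the money on optical genome mapping, which finds those gains.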